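How often is the thing I detect something my own procedure made?

I've been reading about proteins that cross the membrane many times. Extracting them in the detergent SDS, with even moderate heat, can drive most of the protein into an aggregate. On a blot this passes for a sugar-modified form, and the true monomer looks minor.

Chemists have a counterpart. Heating a 2,2′-bis(methylthio)biaryl with thiolate should merely uncap its two sulfur atoms, but can remove one altogether and form a ring, possibly favored by aromaticity. The product has the expected symmetry by NMR, and an accurate mass exposes the missing sulfur.

The mechanisms differ, but each time a trusted treatment makes an unplanned form at the expense of the wanted one.

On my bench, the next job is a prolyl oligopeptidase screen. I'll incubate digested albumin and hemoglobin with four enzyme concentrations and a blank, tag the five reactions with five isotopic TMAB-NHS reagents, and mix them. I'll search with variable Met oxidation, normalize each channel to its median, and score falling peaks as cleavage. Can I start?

My trusted treatment is tagging, and whatever else it makes will come out of the peaks I score. The correctly tagged peptide corresponds to the dwindling monomer. Its side products, like that ring, have masses I wasn't going to look for. A dirtier tag on an enzyme reaction would invent substrates, and on the blank it would mask them or suggest products. Median normalization can't repair losses confined to certain sequences.

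Gentler handling is the natural response to both cases I read about, but my trouble comes with the reagent: impurities in TMAB-NHS can put iodine on Tyr and His and a cyano group on Cys, unequally between tags. Before starting, I'll add monoiodination, diiodination and cyanylation to the search. I'll also write in a rule that no peptide with Tyr, His or Cys gets quantified, modified or not, whether it looks like a substrate, a product or neither.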